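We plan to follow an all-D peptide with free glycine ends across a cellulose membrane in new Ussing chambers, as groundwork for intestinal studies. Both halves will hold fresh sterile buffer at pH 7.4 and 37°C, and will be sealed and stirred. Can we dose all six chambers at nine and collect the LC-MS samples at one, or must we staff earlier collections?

Evaporation is the usual concern over four hours, but your chambers are sealed.

Your schedule also counts on a protected molecule staying whole, and partial protection can fail over a long exposure. On intestinal mucosa, peptidases can remove terminal glycines, which have no D form. An all-D peptide may then last only about twice as long as its L counterpart and yield a different main fragment. Labs report varying results, so that needs checking when tissue is involved.

But the trimming requires enzymes, and cellulose and sterile buffer supply none. Uncatalysed hydrolysis of peptide bonds is negligible over a few hours at this pH and temperature. Dose all six at nine, take your usual starting samples, and collect at one.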